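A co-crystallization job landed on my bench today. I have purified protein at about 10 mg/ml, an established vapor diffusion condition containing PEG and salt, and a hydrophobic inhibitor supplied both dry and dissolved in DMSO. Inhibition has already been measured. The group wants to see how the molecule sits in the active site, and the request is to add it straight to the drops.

What matters most is whether the inhibitor stays dissolved after I pipette it. DMSO will be only a small fraction of the drop, so even a perfect stock may shed enough solid to block crystallization. Using less compound risks an underfilled site, which makes the solvent the first thing to vary.

I will therefore also dissolve some powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. The surfactant probably holds the compound in micelles, though the recipe is only a thinly tested starting point.

Both stocks go in at 0.2 µl per drop, after 1 µl each of protein and reservoir, and I will equilibrate as usual. For each, I need two controls. Solid appearing when I leave out protein points to the inhibitor, while solid appearing when I leave out inhibitor points to protein upset by the solvent or reservoir. I will check crystals for ligand in an omit map, and stay with DMSO if it delivers the complex.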